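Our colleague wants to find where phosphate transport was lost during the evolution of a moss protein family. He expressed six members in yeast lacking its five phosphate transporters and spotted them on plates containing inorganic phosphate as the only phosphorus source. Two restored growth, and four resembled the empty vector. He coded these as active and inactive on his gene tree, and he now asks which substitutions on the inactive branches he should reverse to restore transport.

The choice of substitutions depends on four labels that are not yet secure. His plates show only which proteins can satisfy a cell's full phosphorus requirement. Weak transporters could look inactive, and he would then be mapping a loss that never happened.

Before any mutagenesis, he should retest all six with 1 mM glycerol-3-phosphate available to maintain basal growth. He should preculture with it, wash, and starve the cells of phosphorus for four hours. He should then spot them on 0, 0.1, 1 and 10 mM phosphate, each poured with and without the supplement, beside empty-vector, known-transporter and wild-type controls. Supplemented plates need about three days at 28°C, and the rest need up to six.

A protein that beats the empty vector only on supplemented plates should be recoded as possibly weak, provided that phosphate is needed for the advantage. One that fails both series should be labeled "no activity detected in yeast." Few proteins have been examined this way, so radiolabeled uptake should settle any label that determines a branch. He can then remap the trait and choose substitutions.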